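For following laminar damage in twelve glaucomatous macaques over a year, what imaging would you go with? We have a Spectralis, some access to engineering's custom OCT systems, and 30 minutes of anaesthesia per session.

I'd use the Spectralis with enhanced depth imaging throughout, since its tracking and follow-up mode make a year of comparisons dependable.

- Take 48 radial B-scans over 15 degrees for laminar depth and rim width, a dense raster for focal defects, and a circumpapillary circle. Average about 20 frames for radials and 9 for the raster.
- Get three baselines, before pressure elevation if possible, then image both eyes every two to four weeks.
- Record IOP at every scan. Ideally, set it manometrically to 10 mmHg to separate lasting deformation from reversible bowing, with a fixed settling time. The customary 30 minutes won't fit, so validate a shorter wait.
- Dilate early, use a rigid contact lens with lubricant, and measure axial length for scaling.

Rescan suspected defects through another part of the pupil, because shadows and angle-dependent reflectivity can mimic gaps. Scleral birefringence can occasionally mimic a disinsertion in human eyes, and plausibly in macaques. If engineering has polarisation-diversity detection, check that gaps at the scleral wall persist with both channels' intensities summed. Otherwise, report them as suspected.

Of the custom systems, swept source at 1050 nm is better if your pilot scans show poor deep laminar visibility. Adaptive optics is better for beams and pores, but its small field and setup time suit a subset of animals. Polarisation-sensitive OCT is the choice if collagen remodelling is your question. Only make one your main instrument if engineering can leave it unchanged all year.

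Rehearse a timed session first, scanning the glaucomatous eye before its fellow.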